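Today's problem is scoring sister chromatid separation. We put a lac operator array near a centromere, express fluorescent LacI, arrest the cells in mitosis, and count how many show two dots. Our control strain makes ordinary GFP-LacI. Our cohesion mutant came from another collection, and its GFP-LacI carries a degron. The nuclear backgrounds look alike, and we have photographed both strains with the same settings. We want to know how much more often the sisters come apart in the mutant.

A bound repressor can leave its operator by being destroyed as well as by letting go. Degradation is therefore an extra off-rate, multiplying the apparent Kd by one plus the degradation rate over the dissociation rate. LacI lets go slowly, so despite equal backgrounds, the mutant's dots could be ten times fainter. Miss one, and you score separated sisters as together.

So give both strains the same stable fusion, keep background low with a weak promoter, and confirm similar total dot brightness before counting. Do measure it, because that rough size rests on one degron in yeast.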